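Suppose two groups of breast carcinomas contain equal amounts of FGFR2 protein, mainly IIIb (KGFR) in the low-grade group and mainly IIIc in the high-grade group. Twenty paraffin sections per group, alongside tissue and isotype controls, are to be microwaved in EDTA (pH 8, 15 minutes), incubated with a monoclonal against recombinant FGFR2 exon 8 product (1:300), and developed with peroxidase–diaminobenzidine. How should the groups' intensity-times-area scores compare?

The low-grade group should score clearly higher, with the high-grade group showing weak or patchy staining despite having the same total amount of FGFR2.

The two isoforms differ in the second half of the third immunoglobulin-like domain, which is encoded by one of two mutually exclusive exons. IIIb uses exon 8 and IIIc uses exon 9. An antibody raised against the exon 8 product therefore reports the IIIb share of the receptor, which is large in the low-grade tumours and small in the high-grade ones.

Could the antibody also bind IIIc and erase the difference? The two exons are related and retain a few short common stretches, but they differ at roughly half their amino acid positions, and the immunogen omits the large regions that are identical between the isoforms. A monoclonal recognises a single epitope, and for the scores to converge, it would have to bind IIIc nearly as well as IIIb at 1:300. That is unlikely for an antibody directed at the distinguishing segment. Weak cross-binding would lift the high-grade scores a little without changing the order.

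Both groups receive the same retrieval and development, so those steps favour neither. Expect stronger brown membrane and cytoplasmic staining over more of the tumour area in the low-grade sections, with some residual signal in the high-grade sections from their minority IIIb. The lower score reflects a switch of isoform, with total FGFR2 unchanged.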